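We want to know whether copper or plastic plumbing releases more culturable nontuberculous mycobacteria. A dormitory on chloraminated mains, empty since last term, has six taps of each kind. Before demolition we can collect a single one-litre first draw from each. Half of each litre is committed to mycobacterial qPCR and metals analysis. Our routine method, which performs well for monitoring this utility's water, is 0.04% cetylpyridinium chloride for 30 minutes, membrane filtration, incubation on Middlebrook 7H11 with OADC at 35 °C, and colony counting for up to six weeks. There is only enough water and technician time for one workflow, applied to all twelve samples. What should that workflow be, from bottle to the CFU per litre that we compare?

These taps have stood unused for months, so the chloramine has probably decayed in both kinds of pipe, and background bacteria may be plentiful. The water in the copper lines has also been accumulating dissolved metal. Its mycobacteria may therefore arrive alive but injured, in a way that those from plastic, or from routine mains samples, do not.

That makes me hesitate over the cetylpyridinium chloride. It kills some mycobacteria even when they are healthy, which is tolerable in a comparison if both groups lose the same fraction. If copper-stressed cells survive it less well, the treatment itself would make copper look cleaner. The qPCR could not settle that, since it counts cells killed in the pipe and on the bench alike.

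Simply dropping decontamination would invite overgrowth on 7H11, perhaps mostly in the plastic samples. A strongly selective mycobacterial agar avoids much of that problem. Its antibiotics may also cost some injured cells, but I expect less distortion than from a membrane-disrupting detergent.

Leftover chloramine worries me little, because thiosulfate neutralises it. Prompt filtration and rinsing should limit further copper exposure. Unknown counts are manageable by dividing each sample into graded volumes, without needing a second method.

I would collect each litre into a sterile thiosulfate bottle, mix it, remove the committed half, and process the rest that day with no cetylpyridinium chloride. I would filter 5, 45 and 450 mL through 0.45 µm membranes, rinse with sterile buffer, and incubate on NTM Elite selective agar at its intended 30 °C, humidified, reading weekly for six weeks. Each tap's CFU per litre is its mycobacterial count divided by the litres filtered on countable plates, giving six values per material. My two precautions are to confirm each colony type by acid-fast staining and to record overgrown plates as unreadable, never as zero. I am moderately confident that this is the fairer comparison, although six taps each will reveal only a large difference.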